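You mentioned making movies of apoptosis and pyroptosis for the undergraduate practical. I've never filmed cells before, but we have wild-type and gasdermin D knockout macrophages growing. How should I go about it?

I'd film wild-type cells with nigericin for pyroptosis and with staurosporine for apoptosis. Knockouts make a good comparison, but for that, give both genotypes 5 mM ATP after priming. Nigericin can swell knockouts, probably osmotically, hiding their apoptosis. This varies between labs, so check in a trial movie that yours shrink and fragment with ATP.

- Seed overnight in glass-bottom chambers, aiming for 50% confluence, including an untreated well.
- Use a 20× phase objective, focus lock, 37°C and CO₂ or HEPES. Add 1 µg/mL propidium iodide to show leaky membranes, keeping illumination low.
- For pyroptosis, prime with 100 ng/mL LPS for three hours, then add 10 µM nigericin. Image every minute for 90 minutes to catch ballooning, or three hours for the ATP comparison.
- For apoptosis, give unprimed cells 1 µM staurosporine. Image every three minutes for six hours to catch shrinkage and blebbing.

Warm the microscope an hour beforehand to limit drift, and start recording before adding drugs.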